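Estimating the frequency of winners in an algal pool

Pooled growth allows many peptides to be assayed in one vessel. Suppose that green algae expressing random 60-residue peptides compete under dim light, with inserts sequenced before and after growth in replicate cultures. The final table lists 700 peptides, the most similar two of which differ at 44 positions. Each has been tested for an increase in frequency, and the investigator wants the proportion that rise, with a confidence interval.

A proportion's denominator should count independent draws. Where mutation or library construction has produced near-identical sequences, these must first be clustered into families, because read filters and replication do not remove them. In this table, even the closest pair differs at 44 of 60 positions, so every family has one member and ordinary counting is correct.

Divide the number of significantly rising peptides by 700 and attach a binomial interval with n = 700. The result estimates how often a detectable peptide's lineage outgrows the population mean.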